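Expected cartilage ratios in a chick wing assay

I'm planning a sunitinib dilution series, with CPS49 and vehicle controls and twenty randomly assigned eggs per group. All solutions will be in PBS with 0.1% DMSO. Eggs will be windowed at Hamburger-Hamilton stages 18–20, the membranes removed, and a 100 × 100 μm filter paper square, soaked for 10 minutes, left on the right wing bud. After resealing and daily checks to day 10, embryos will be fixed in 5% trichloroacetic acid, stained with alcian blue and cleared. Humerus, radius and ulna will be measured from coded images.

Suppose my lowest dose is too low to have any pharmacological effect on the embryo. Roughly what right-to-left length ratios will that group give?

The two wing buds of a chick embryo grow on the same schedule and produce skeletal elements of very nearly equal length. That makes the left wing a good internal control, because differences in stage, embryo size, response to windowing and shrinkage in fixative affect both sides and cancel in the ratio. With an inactive dose, all that distinguishes the right side is the paper and its vehicle.

Could the paper itself stunt the wing? It would have to constrain outgrowth or damage a fair part of the apical ectodermal ridge. At stages 18–20 the bud is roughly a millimetre along its base, so the square spans only about a tenth of that. It rests on the surface, unlike a barrier inserted into the tissue, and the bud soon dwarfs it. It also carries only around a nanolitre or two of PBS with 0.1% DMSO, a well-tolerated solution that is quickly diluted. Neither should measurably shorten cartilage a week later, and your vehicle group receives the same paper anyway.

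Expect mean right-to-left ratios of about 1.0 for the humerus, radius and ulna, indistinguishable from the vehicle controls. Individual embryos will scatter by a few percent in either direction, roughly 0.95 to 1.05, largely because of how the cleared wings lie and where you place the measurement endpoints.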